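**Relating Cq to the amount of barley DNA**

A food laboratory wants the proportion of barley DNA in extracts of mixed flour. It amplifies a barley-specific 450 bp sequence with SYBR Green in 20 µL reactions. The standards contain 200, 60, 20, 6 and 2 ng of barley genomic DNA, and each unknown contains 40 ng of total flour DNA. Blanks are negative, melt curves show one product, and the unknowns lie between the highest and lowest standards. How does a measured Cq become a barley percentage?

Fit Cq against the logarithm of standard mass, and read the unknowns from that line. The ordinary calibration is appropriate here, as the following derivation shows.

Suppose a well starts with a mass M of barley DNA, and the target multiplies by a factor A each cycle. During exponential growth, fluorescence above baseline after c cycles is

F = k × M × A^c,

where k combines targets per nanogram and signal per product. At the threshold T, the cycle number is Cq. Taking logarithms and rearranging gives

Cq = log10(T/k)/log10(A) − log10(M)/log10(A).

This is a straight line, Cq = a + b × log10(M). It transfers from standards to unknowns provided that they share the same A. If they do not, the estimate is wrong by the factor (A_sample/A_standard)^Cq, using the sample's Cq.

For long SYBR products, that condition can fail when some wells contain almost no DNA, as with plasmid dilutions below about 0.001 ng/µL. Such standards may amplify slowly and inflate the unknowns, which calls for non-target DNA in the master mix. In this assay, even the lowest standard has 2 ng in 20 µL, or 0.1 ng/µL, and the unknowns have 2 ng/µL. Every well is already DNA-rich, so no carrier is needed.

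The calculation proceeds as usual:

1. Inspect the baselines, and set one threshold in the exponential region of all curves.
2. Regress standard Cq on log10 nanograms to obtain a and b.
3. Check linearity and the efficiency, 100 × (10^(−1/b) − 1).
4. Average each unknown's replicates, and compute M = 10^((Cq − a)/b).
5. Run the routine inhibition check by confirming that a diluted extract, still within the calibrated range, gives a proportional result.
6. Report 100 × M/40 as the barley percentage.

This figure is a share of the extracted DNA. Converting it to flour weight requires reference blends, because grains differ in DNA yield.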